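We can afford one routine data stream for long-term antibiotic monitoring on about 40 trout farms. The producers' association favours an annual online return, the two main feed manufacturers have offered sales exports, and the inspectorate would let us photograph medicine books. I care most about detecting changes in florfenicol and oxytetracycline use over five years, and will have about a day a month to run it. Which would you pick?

I'd pick the medicine books, provided inspectors or farmers can send the photographs, since visiting 40 farms would swallow your time. Books should cover every supplier, including antibiotic coated onto pellets on the farm. Feed exports miss that, so changing supplier could look like falling use.

Enter three or four farms a month, covering complete calendar years. Report each drug as milligrams of active ingredient per kilogram produced, alongside treatment counts, because fry treatments barely register by weight. Check a few books annually against veterinary prescriptions, including some showing no use.

Feed exports are the better choice if the books prove patchy or prescriptions show that those two manufacturers supply nearly everything. The annual return is weakest for trends because response tends to fade, but ask the association for production tonnages.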